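Dear colleague,

A virologist would naturally assume that a stock is safest in the freezer. Yet mavirus, a small virus that multiplies only alongside a giant one, reportedly loses its infectivity when frozen as free particles. The reason is unknown, and the tube gives no warning.

What carries over to other fields is that a temperature treatment can be entirely customary and still ruin the function you care about. With that in mind, I turn to your plan.

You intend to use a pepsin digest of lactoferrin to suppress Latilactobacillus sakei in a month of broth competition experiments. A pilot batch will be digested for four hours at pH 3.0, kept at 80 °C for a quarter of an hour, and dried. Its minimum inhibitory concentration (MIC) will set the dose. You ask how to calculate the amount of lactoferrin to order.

Your calculation treats processed material as though it kept everything it started with, when only its more durable activities may remain. Your hot bath stands where the virologist's freezer does, though the damage need not be of the same kind. The pilot MIC is likely to come out too high, and you would buy far more protein than necessary.

Killing pepsin by heat can make this digest roughly twentyfold less potent than stopping it with alkali. You may have read that lactoferricin survives heating, but a crude digest may contain little of it and depend on other fragments.

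Please stop both pilot and production batches by stirring in 1 M NaOH gradually until the pH settles at 8.0. Freeze-dry them whole, express the MIC as starting protein, and base your order on that measured value.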